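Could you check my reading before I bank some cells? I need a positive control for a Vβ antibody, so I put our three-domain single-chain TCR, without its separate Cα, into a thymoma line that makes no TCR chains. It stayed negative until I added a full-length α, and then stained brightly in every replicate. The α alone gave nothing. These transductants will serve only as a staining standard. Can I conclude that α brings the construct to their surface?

A lone α chain rescues these constructs readily because neither has another partner. That misleads when the staining is used to predict mispairing in T cells, where full-length β captures α and supplied Cα competes for the construct. Your conclusion, however, concerns only the cells you measured, and they will be used without either competitor. Your reading is therefore right, and adding competitors would answer a question you do not have. Sort the bright cells, check that staining holds over passage, and bank them, keeping the construct-only cells as your negative control.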